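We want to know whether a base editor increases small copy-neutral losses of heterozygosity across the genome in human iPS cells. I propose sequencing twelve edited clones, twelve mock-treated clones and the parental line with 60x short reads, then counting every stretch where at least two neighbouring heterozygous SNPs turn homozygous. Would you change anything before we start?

Raise your minimum to ten SNPs, provisionally, as that number comes from hybrid yeast. There, shorter stretches sometimes contain calls contradicted by the line's spores despite good coverage and mapping, while longer ones reproduce. Either faulty diploid genotyping or poorly mapping markers could lie behind this.

Since small events interest you and this filter removes them, Sanger sequence about ten, plus a few long stretches, in clone and parent. Validate more before lowering the minimum. Keep unchecked small stretches as candidates, and compare your groups using only long or confirmed ones.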